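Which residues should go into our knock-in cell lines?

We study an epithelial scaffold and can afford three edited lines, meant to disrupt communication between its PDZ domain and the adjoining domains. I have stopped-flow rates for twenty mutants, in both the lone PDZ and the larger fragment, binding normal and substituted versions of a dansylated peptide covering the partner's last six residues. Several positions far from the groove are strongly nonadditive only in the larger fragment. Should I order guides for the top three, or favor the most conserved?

Before ordering, find out whether your ranking survives a longer peptide. Your numbers describe a complex that includes a clipped ligand and its dye. Strong distal couplings can vanish when native residues are added, leaving the two constructs looking more alike, and your cells will contain the full partner. Similar affinity for both lengths would not rule this out, nor would seeing the same hits at another peptide position.

1. Extend the peptide upstream with native sequence to about fifteen residues, with and without the same substitution. Measure both constructs with both lengths. If twenty mutants is too many, take your candidates and a few with couplings near zero.

2. Inspect the traces, since one length may give two phases and the other just one. Obtain Kd = koff/kon from phases of the same conformation, and record your choice.

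3. Compute coupling = RT ln[(Kp × Kl)/(Kw × Kpl)], where w is the wild-type pair, p the protein mutant, l the peptide mutant and pl both. Say that negative means a greater than additive loss of binding, as some people reverse the sign.

4. For each residue and length, take the larger fragment's coupling minus the lone PDZ's. Repeat several whole cycles and propagate the errors. Even at about 0.1 kcal/mol per coupling, differences under 0.2–0.3 kcal/mol are unconvincing.

5. Choose your edits from residues whose difference persists at both lengths, using conservation to break ties. Report any that drop out as specific to the short-peptide complex. If none persists, these data don't justify the lines.

Extension also moves a terminal dansyl group away from the protein. To tell length from dye, measure unlabeled peptides of both lengths by competition. Until then, don't call either map the true one. The evidence for length dependence is narrow and your hits may hold, but checking costs far less than three cell lines.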